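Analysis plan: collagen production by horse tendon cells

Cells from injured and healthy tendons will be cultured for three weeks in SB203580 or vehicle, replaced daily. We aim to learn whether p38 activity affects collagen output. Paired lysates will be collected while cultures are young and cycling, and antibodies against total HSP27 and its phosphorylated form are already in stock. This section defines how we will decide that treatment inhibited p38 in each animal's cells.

The deciding measurement will be the mobility of MK2, which p38 phosphorylates directly. HSP27 lies a step further downstream and accepts phosphate from other kinases. In human Rothmund–Thomson fibroblasts, its Ser82 signal can remain strong under effective SB203580 treatment, although it drops in normal fibroblasts. That evidence is sparse and may not extend to horses, but it cautions against validating a marker in healthy cells alone.

For every animal, we will run vehicle and drug lysates side by side and probe total MK2 with an antibody that recognizes the horse protein. We will separate the 45–50 kDa region well and keep the loading control outside it. Anisomycin-treated cells (30 μM, 45 minutes) will help locate the slower, activated band.

Inhibition will be confirmed when the vehicle lane shows a doublet and the drug lane retains only the lower band. A missing vehicle doublet will be scored as inconclusive. A surviving upper band will trigger a review of drug and dosing. Persistent phospho-HSP27 alone will justify neither exclusion nor a higher dose.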